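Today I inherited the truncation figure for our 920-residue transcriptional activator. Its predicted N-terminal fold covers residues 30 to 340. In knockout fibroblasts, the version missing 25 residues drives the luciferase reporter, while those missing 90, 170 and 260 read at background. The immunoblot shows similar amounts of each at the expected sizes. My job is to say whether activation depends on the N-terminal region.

Normally I would count three failures and call the region essential. The flaw is that all three cuts break the same fold, and its leftovers could disable the protein without lowering its abundance. That would be one artifact seen three times. A still shorter protein might work.

I'll remove 340, 350 and 360 residues and express each reporter signal, after subtracting background, as a percentage of full length. Even partial recovery, confirmed with independent clones, would show that activation can happen without the region. I won't label anything essential before seeing those readings.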